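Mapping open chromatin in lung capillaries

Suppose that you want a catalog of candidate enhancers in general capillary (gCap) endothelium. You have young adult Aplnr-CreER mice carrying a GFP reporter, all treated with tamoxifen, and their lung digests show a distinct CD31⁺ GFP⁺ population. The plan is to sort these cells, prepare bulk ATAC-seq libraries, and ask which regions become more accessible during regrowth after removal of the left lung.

A bulk library pools chromatin from everything sorted, and this gate is only gCap-enriched. Roughly 4% of labeled cells in tissue lie in veins and arteries, including large ones. Imaging may overlook the smallest vessels, and the share in a sort is unmeasured. If that share rises during regrowth, venous enhancers can appear to open in capillaries.

Familiar checks offer little protection. Labeled venules express Gpihbp1 and Npr3, CAR4 exclusion removes aerocytes that are scarcely labeled, and ACKR1 or P-selectin exclusion removes veins that are mostly GFP-negative. Since carryover could alter the catalog, develop further gates before making libraries.

1. Define the parent population as live CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ GFP⁺ singlets.
2. Exclude cells bearing CD157, the product of Bst1, a venous marker that extends into venules.
3. Select Kit-high cells to reduce arteriolar and remaining venular carryover. Both antibodies are candidates needing validation, and Kit may be graded along vessels.
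4. Place boundaries with fluorescence-minus-one controls. Collect pilot RNA from the parent, the CD157⁻ Kit-high fraction and the rejected fractions.
5. Measure venous Slc6a2, Bst1 and Amigo2, arterial Gja5, and gCap Aplnr and Kit. Tighten the gates until contaminant markers level off or cell numbers become limiting.

The decisive evidence is depletion of markers that played no part in sorting. Slc6a2 is especially helpful in young mice because it spans the venous subsets, although aged gCap cells can express it themselves. Rerunning cells through the sorter shows only that they meet your gates, whereas a single-cell pilot can count remaining contaminants.

Repeat the validation after surgery, since activated gCap cells can keep GFP while losing identity markers and may fall outside a Kit-high gate. If separation fails, attribute the catalog to gCap-enriched Aplnr-lineage endothelium, or profile single cells and select gCap cells computationally.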